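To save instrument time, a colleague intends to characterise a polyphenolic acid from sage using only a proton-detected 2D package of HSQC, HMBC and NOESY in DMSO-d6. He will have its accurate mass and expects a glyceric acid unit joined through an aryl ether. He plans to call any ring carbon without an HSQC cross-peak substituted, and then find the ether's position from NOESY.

The glyceric acid aryl ether stands out, since salvianolic acid O has the same unit. In DMSO-d6, the aromatic and oxymethine protons flanking that compound's ether go unseen, probably through broadening into the baseline. With D2O present, both appear as broad singlets.

Should the sage acid behave similarly, moving to two dimensions would be no safeguard, as all three experiments detect protons. He could label a protonated carbon as substituted and also miss the NOESY cross-peak that places the ether.

He should first run an ordinary proton spectrum and compare its C–H integrals with the formula, after deducting OH and COOH. If protons are lacking, he should add a few microlitres of D2O to the same sample, repeat that spectrum without altering the settings and tally again, broad signals included. The 2D package can then follow at room temperature, with particular attention to cross-peaks from any newly visible protons.

My recommendation is to spend those few minutes on the count and launch the long run once it balances.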